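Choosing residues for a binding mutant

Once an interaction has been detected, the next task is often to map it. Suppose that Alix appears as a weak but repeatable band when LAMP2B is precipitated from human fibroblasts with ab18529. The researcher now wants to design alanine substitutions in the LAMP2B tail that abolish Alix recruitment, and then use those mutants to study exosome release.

The mutants will be informative only if Alix really associates with LAMP2B. Because ab18529 can also capture considerable LAMP2A, which associates with Alix and CD63, the project may be aimed at the wrong tail. Evidence for this is limited to one cell line, so probe the fibroblast eluate with anti-LAMP2A ab18528. If it is positive, disrupt exon 9A, confirm that LAMP2B and Alix are still expressed, and precipitate again. Begin mutagenesis only if Alix is recovered without LAMP2A and lost without LAMP2B. If it disappears with LAMP2A, investigate that isoform instead.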